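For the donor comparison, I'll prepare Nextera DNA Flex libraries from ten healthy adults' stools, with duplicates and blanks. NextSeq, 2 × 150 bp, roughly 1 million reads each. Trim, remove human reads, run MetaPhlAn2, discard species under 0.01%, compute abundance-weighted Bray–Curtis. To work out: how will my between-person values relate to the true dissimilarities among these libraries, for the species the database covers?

My first question is whether a million reads is enough, given that MetaPhlAn2 counts only those landing on marker genes. Roughly a few percent will, leaving tens of thousands of informative reads per library. A species at 1% then gets hundreds of hits, while one at 0.01% gets a handful and may be missed, so my practical detection limit is probably nearer 0.05 to 0.1%. But Bray–Curtis weights species by abundance. To seriously distort between-person values, typically around 0.5 to 0.8, the missed or miscounted species would need to carry a tenth or so of the community. I'd expect them to carry a few percent at most.

Next I consider what the handling does besides its job. Storage and lysis favour some organisms, and reagents and tubes can contribute stray DNA, but those effects are already part of the libraries I'm asking about. So are the mild sequence preferences of bead-linked tagmentation, PCR and bead cleanup. Stool DNA should swamp contaminants anyway, and the blanks will check that.

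After library preparation, NextSeq's two-colour chemistry can produce poly-G tails, but these are trimmed or fail to map. Trimming and human-read removal cost few bacterial marker reads in healthy stool. Index misassignment could leak a dominant species into another donor's profile above my cutoff, but at a fraction of a percent it would barely move a weighted distance.

I therefore expect my values to closely track the true dissimilarities among these libraries for the covered species, to within roughly 0.01 to 0.03, probably with a slight upward bias from sampling noise and dropout. Only nearly tied pairs should swap rank. The duplicates should differ by a few hundredths, far less than the donors do, and I can run the comparison as planned.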